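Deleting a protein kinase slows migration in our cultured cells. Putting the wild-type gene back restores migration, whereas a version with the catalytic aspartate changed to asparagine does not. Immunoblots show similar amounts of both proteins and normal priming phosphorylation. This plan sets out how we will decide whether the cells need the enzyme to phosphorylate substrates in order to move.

A quick report that migration requires catalysis would assume that the mutant has lost nothing else. Our blots cannot establish that. In PKCα, D463N and D463H are both primed and inactive, yet D463N binds ATP over 1,000-fold more weakly than wild type and behaves differently in cells. D463H, weakened about 100-fold, mimics or exaggerates wild type. Our priority is therefore a second inactive substitution.

1. We will compare at least two substitutions, each confirmed inactive, with wild type and empty vector. We will avoid relying on the ATP-binding lysine, whose mutation can impair priming.

2. We will titrate ATP and ADP by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂, and twofold dilutions from millimolar nucleotide. Curves that do not saturate will yield lower bounds on Kd. A single thermal shift will not suffice, since even weak binders can be stabilized.

3. We will estimate occupancy as [ATP]/([ATP] + Kd), neglecting ADP competition. At 2 mM ATP, a Kd of 0.5 mM gives 80%, while 5 mM gives 29%.

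4. We will follow dephosphorylation, degradation, and detergent partitioning after activation, giving most weight to the mutant that tracks wild type.

5. We will measure migration with every construct at matched protein levels.

Rescue by any inactive mutant will mean that catalysis is dispensable in this setting. We will check for effects exceeding wild type at endogenous expression, which could signal a bypass. Failure of all mutants, including one with near-normal regulation, will support a catalytic requirement. We will corroborate that with acute inhibition, recognizing that ATP-competitive inhibitors also alter conformation. Until then, we will report failed rescue with both lost catalysis and altered conformation as possible causes.

Findings differ among laboratories, and occupancy remains an unproven explanation, so whoever runs this analysis should check each substitution in our own cells.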